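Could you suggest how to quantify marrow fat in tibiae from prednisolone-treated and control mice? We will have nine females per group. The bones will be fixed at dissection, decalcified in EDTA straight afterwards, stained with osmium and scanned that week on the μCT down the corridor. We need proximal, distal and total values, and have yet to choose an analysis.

Reply: Any count of what lies within a cavity assumes that nothing has left it, because lost material simply registers as a smaller amount. In tibiae, a ruptured proximal cortex can let out enough marrow to obscure a treatment effect while the distal end looks normal. That problem is associated with years of storage followed by air transport, though neither is proven to cause it. Yours will be processed promptly and scanned on site, the routine conditions under which the standard analysis works.

Outline the marrow cavity in every bone. Take the proximal region from the growth plate to the tibia-fibula junction, and the distal region below it. Apply one osmium threshold throughout, multiply voxel count by voxel volume, and report 100 × fat volume / marrow volume for each region and for the whole.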